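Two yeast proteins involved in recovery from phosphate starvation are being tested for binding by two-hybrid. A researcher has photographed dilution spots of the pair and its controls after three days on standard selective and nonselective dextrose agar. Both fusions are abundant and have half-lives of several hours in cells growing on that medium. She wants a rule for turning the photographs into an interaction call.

Selective growth follows reporter output, which depends on the amount of complex. At equilibrium, [complex] = [free bait][free prey]/Kd. Each protein's abundance is roughly its synthesis rate divided by the sum of its degradation and dilution rate constants.

Proteasomal clearance within minutes can therefore erase the signal despite tight binding, which is when MG-132 plates help. Here both fusions last for hours, so the degradation term is small and the standard plates suffice.

Call an interaction if the pair grows at higher dilutions than the negative control under selection and equally well without selection.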